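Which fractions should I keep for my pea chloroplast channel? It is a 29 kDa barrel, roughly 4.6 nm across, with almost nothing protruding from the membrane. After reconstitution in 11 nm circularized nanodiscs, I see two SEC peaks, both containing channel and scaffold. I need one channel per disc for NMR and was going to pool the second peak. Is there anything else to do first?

Best answer: Save both, because your single channels may be in the first peak. The belt limits the perimeter, so another channel takes the place of lipid. The resulting oval particle can elute later, even alongside single-channel discs built with a smaller scaffold.

Start with the fit. Subtracting 2 nm from your disc diameter leaves a 9 nm bilayer, and two channels need 9.2 nm. That is tight.

Next, estimate the lipid count as N = 2(A − nP)/a. Your area inside the belt, A, is about 64 nm², the footprint P including the pore is about 17 nm², and a is 0.6 nm² per lipid. Going from n = 1 to n = 2 copies cuts roughly 155 lipids to 100, or fewer after deformation. That loss outweighs the added channel.

I would tentatively label the second peak as two copies. This behavior is not established across many proteins, so count barrels in cryo-EM class averages from each pool. Also run a gel with known amounts of both proteins. Twice the channel-to-scaffold molar ratio gives copies per disc.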